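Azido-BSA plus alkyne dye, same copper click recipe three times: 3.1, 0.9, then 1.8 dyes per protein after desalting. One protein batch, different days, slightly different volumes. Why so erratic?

The likeliest culprit is the catalyst dying at different times as air uses up the ascorbate. Changing the volume changes the headspace and surface exposure, so the same recipe can behave quite differently. I'd check these in order:

1. Oxygen exposure or ascorbate age varied. Make ascorbate fresh, and use identical volumes in small, nearly full, capped tubes without vigorous shaking.
2. Too little copper was available, because BSA binds it. With 20 to 50 µM protein, try 0.25 to 0.5 mM copper sulfate premixed with five equivalents of THPTA, 200 µM dye and 5 mM ascorbate, added last. Run for one hour at a fixed temperature and quench with EDTA.
3. Free dye survived desalting. BSA holds hydrophobic dyes tightly, so 3.1 may be an overestimate. Keep the column load constant and desalt twice, or switch to a sulfonated dye. Also correct A280 for dye absorbance.

Start by running equal amounts of your three existing samples on SDS-PAGE and imaging fluorescence before staining. Similar BSA bands with differing signal at the dye front point to cleanup, while different band intensities point to the reaction.

Then run three identical reactions alongside a no-copper control, which measures dye carryover. If the scatter persists, a sulfonated DBCO dye removes the catalyst altogether. Cap BSA's free cysteine with iodoacetamide first to limit background.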